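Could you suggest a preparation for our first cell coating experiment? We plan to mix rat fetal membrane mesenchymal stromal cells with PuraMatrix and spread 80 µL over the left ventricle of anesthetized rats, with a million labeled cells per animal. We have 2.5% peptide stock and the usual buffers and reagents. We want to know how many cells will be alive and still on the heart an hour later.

Use the peptide while it is still acidic. Neutralizing it with NaOH increases death of these cells within ten minutes. Sonicating and centrifuging the neutral gel spares them, but that material almost vanishes from a beating heart within an hour. Acidic gel keeps them alive for the hour and holds nearly all of them in place.

Combine 26 µL of sonicated stock with 14 µL of 57% (w/v) sucrose. Once the heart is exposed, gently mix in the cells in 40 µL of Hanks' balanced salt solution, and drip this 0.8% gel on promptly.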